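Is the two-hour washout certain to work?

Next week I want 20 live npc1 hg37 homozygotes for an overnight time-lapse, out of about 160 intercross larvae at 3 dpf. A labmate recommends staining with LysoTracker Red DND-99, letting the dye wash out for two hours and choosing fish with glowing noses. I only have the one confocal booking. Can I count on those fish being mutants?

You can count on nearly all of them, though an individual fish is not guaranteed. The method is established for exactly your allele, age and dye. Fresh staining leaves mutants barely ahead of siblings, whereas after washout their olfactory placodes stay bright and the siblings' placodes fade. You don't need a pilot.

Use the dye at 1:1000 in egg water for one hour in the dark, rinse three times, and allow the full two hours in plain egg water. Then fill your 20 positions with fish whose placodes are still strongly red.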